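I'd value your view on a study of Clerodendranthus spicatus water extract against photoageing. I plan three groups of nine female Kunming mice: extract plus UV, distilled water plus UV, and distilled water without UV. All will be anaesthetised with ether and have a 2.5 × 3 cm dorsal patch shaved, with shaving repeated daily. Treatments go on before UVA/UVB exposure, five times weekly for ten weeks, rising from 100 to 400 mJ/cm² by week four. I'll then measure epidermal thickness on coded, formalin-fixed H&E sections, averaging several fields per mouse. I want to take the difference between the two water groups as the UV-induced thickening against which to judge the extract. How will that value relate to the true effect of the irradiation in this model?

The main thing I would consider is the daily shaving, because repeated mild abrasion can thicken mouse epidermis. However, both water groups receive the same shaving, ether and water, so any thickening those cause on their own appears in both means and drops out of the difference. Your unirradiated mice may have slightly thicker epidermis than untouched animals, which would reduce a fold change, but would not add to the absolute difference.

What would survive subtraction is an interaction. Shaving might sensitise the skin to UV, or a thickened surface might shield it a little. To obscure the result, shaving would need to produce hyperplasia approaching that caused by the irradiation. Normal dorsal epidermis is roughly 15 to 25 µm thick, and ten weeks of an effective UVB-containing regimen would be expected to roughly double it or more, whereas careful shaving should add roughly a few micrometres. Moreover, your model is irradiation of repeatedly shaved skin, so any modest interaction is part of the effect you are trying to measure, and the extract group is shaved in the same way.

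Patchy hair cycling could also change local epidermal thickness and shade the skin. Daily shaving keeps shading small, and measuring interfollicular epidermis across several fields should leave cycle effects as scatter that is modest beside the UV response. Fixation shrinkage will likewise affect the groups similarly.

The difference between the two water groups should therefore be a fair estimate of the true UV-induced thickening in this model, with no reason to expect material overestimation or underestimation. Use it as planned, expressing protection as the water-plus-UV mean minus the extract-plus-UV mean, divided by that difference. An unshaved group would only be needed if you wanted to measure the effect of shaving itself.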